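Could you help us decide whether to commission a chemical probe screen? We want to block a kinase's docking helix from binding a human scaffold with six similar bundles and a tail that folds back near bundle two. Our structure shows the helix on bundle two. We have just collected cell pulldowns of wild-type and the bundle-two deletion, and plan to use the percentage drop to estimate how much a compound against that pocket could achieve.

That calculation could make a real pocket look useless or even inhibitory. If your scaffold is mostly closed, deleting bundle two may release the tail and expose enough other sites to lift recovery above the masked wild-type baseline. A compound need not do likewise.

This possibility is not well established, so check before commissioning. Compare kinase per captured scaffold over at least three experiments, including tag alone. Test each bundle separately, and confirm that mutating the docking helix removes any gain. If several bundles bind, plan for blocking one pocket to be insufficient.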